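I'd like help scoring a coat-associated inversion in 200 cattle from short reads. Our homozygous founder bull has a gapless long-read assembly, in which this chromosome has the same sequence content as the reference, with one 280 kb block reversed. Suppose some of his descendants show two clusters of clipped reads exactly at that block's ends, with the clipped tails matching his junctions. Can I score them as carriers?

The usual first move is to read the two clusters as the inversion's ends, and here that is right. Paired clusters can mislead in cattle when a segment missing from the reference sends its reads to a distant, intact site. Your bull's assembly shows that this allele has no such segment and that both positions are real junctions. Count the junction reads and the reads running straight through each end. Score animals with both kinds as heterozygous, those with only junction reads as homozygous, and those with only reference reads as non-carriers.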